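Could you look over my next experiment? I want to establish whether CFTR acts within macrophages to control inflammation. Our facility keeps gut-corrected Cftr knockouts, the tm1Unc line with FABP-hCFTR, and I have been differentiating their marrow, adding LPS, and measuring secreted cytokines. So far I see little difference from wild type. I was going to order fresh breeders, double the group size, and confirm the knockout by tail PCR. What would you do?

I would spend the money on a different line. Macrophages from yours express the human CFTR transgene despite its intestinal promoter, with RNA roughly as abundant as normal mouse Cftr. That could conceal the effect you want to measure. Fresh breeders are unlikely to differ, and neither extra animals nor transgene-matched controls will remove the expression.

First, obtain Cftr-null, F508del, or G551D donors with wild-type littermates, and confirm that the line has no gut correction. This matters most. If intestinal obstruction is prohibitive, use LysM-Cre deletion with Cre-matched controls and measure deletion efficiency.

Second, test the differentiated macrophages, because tail DNA cannot tell you what they express. Treat their RNA with DNase, then run one RT-qPCR specific to the disrupted mouse region and another that detects human CFTR. Include wild-type macrophages, human epithelial cells that express CFTR, and reactions without reverse transcriptase.

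Third, interpret the two assays jointly. If your second primer pair recognizes both species, a signal there with no mouse-specific signal suggests the transgene. Sequence the product to rule out leftover mouse transcript. For abundance, calculate ΔCt = CFTR Ct − reference gene Ct, then ΔΔCt = mutant ΔCt − wild-type ΔCt. With the shared primers, relative expression is 2^(−ΔΔCt), provided both species amplify with similar efficiency.

Fourth, look for protein using an antibody that recognizes human and mouse CFTR, ideally beside transgene-free null cells. Point mutants may retain RNA and protein, so confirm their defect functionally instead.

Finally, repeat the LPS experiment in the verified cells before deciding whether macrophages need CFTR. Describe your earlier cultures as lacking mouse Cftr but probably expressing human CFTR.

Nobody knows why the transgene is active there, and functional rescue remains unproven. Comparing null littermates with and without it would test that. Your current colony may still serve other projects, once you show that the relevant cells lack CFTR.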